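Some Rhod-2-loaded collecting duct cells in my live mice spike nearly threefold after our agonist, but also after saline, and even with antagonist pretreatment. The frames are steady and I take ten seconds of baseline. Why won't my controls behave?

Your controls are probably fine, and the cells are firing spontaneously. Some collecting duct cells in free-flowing tubules produce spikes as large as yours without any drug, probably because flow triggers ATP release onto purinergic receptors. Your antagonist wouldn't block that unless it targets this pathway, and ten seconds of baseline is too short to reveal it. The injection itself may add spikes, since a bolus can transiently change blood pressure and tubular flow.

To separate these, record for five to ten minutes untouched at about 1 Hz, checking that the signal stays stable, then do a sham injection with no fluid, then give saline. Spikes locked to saline, especially with luminal widening, implicate the bolus. Use a pre-placed catheter and give warmed, matched volumes of about 25 to 50 µl slowly, or switch solutions during a constant infusion. Flush the dead space so that your saline doesn't deliver leftover agonist.

If spiking is just as frequent untouched, it is spontaneous or light-driven. Suramin should damp spontaneous purinergic spikes. Activity that builds during scanning suggests phototoxicity, to which Rhod-2 is prone because it accumulates in mitochondria. Halve the power and compare a fresh field.

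Then compare spike rate and mean F/F₀ over equal windows before and after each treatment, taking F₀ between spikes and using the mouse as your replicate. Uneven loading makes the fraction of active cells unreliable. If the agonist still doesn't exceed saline, you haven't shown a specific response, and isolated ducts perfused at constant flow would be the cleaner test.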